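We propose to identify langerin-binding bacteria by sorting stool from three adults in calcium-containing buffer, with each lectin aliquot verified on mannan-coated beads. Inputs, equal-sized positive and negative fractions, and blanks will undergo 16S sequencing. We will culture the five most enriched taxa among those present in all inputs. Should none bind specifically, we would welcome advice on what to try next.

Inactive lectin would be most readers' first suspicion, but your bead check covers that. I would look at the condition that candidates must meet before they are ranked. A requirement modelled on the expected positive discards weak or odd positives as a class, and working further down the survivors never recovers them. Immunologists meet this with Thetis cells in young mice, where demanding the standard marker, RORγt, excludes many members of a subset that barely expresses it.

Your compulsory marker is presence in the inputs. A binder can be below detection there and still be collected by the sorter, whether it is a rare resident or an intact cell introduced during handling. You might conclude that the samples offered no binders while holding their sequences in the discarded rows.

Before recruiting more donors, return to those rows. Pick out variants undetected in the inputs but found in every positive fraction, and leave them unscored. Give low priority to any that are similarly abundant in blanks or negative fractions, since reagent DNA also recurs. Retain skin and environmental organisms, because provenance and binding are separate questions. Obtain pure cultures, covering each species that a variant matches, and require staining to drop with 20 µg/mL mannan and with 10 mM EGTA. Report successes as binders detected only after sorting.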